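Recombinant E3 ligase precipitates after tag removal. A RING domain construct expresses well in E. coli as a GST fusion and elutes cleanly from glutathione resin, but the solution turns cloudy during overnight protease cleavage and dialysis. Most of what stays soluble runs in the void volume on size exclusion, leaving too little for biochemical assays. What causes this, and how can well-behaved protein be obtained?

Most likely the RING is poorly folded or has lost zinc, and GST was keeping it soluble. Run uncleaved fusion on size exclusion: a void peak points to expression or construct problems, while a clean dimer peak suggests testing the cleavage conditions first.

1. For zinc deficiency, add 100 µM ZnCl2 at induction and express overnight at 16 to 18°C with 0.1 to 0.2 mM IPTG. Remove EDTA everywhere, including the protease buffer, and use 0.5 mM TCEP to keep the cysteines reduced.

2. Low salt or high protein concentration may precipitate the freed domain. Try 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and TCEP, adjusting the pH to at least one unit from the cleaved domain's pI. Cleave at 4°C below 1 mg/ml, or on the resin, and go straight to size exclusion. Check the pH of your glutathione solution, since it acidifies buffers.

3. The boundaries may cut into flanking helices needed for folding or dimerization. Use an AlphaFold model to design versions 10 to 30 residues longer, and coexpress any obligate partner.

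If these fail, switch to MBP and leave the tag on. A monodisperse fusion is usually fine for ubiquitylation assays, and MBP avoids the artificial dimerization by GST that can inflate activity.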